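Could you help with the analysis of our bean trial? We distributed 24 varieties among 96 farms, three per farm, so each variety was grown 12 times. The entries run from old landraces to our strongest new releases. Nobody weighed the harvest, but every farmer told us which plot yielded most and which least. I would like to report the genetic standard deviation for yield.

The usual approach is to estimate variety means from the rankings and pass them to a weighted mixed model, but that can understate the spread. Beans that nearly always win or lose get huge variances and almost no weight, so both tails effectively vanish.

1. Fit a Thurstonian model with normal errors, residual variance one and a reference mean of zero.
2. Convert the covariances of the means m into quasi-variances q by minimizing Σ[log(qi + qj) − log Var(mi − mj)]² over pairs.
3. Plot q against m. Exploding tails signal trouble, but keep those varieties.
4. Fit m = intercept + random variety + error by REML with weights 1/q. The square root of the variety variance is your genetic SD, in residual SD units.

About 30 farms per variety generally suffice when genetic SD is below twice the residual SD. Above that, you may need over 100. These guides come from limited simulations, so simulate your layout, including SDs above your estimate. If 12 replicates show substantial bias, add farms or report only the order.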